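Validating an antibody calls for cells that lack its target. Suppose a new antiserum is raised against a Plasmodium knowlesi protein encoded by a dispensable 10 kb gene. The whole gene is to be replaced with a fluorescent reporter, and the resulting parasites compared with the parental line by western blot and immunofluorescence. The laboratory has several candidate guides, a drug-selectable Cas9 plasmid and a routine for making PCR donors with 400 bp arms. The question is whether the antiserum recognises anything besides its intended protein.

A hasty control could condemn a good antiserum. A drug-resistant culture may give the expected junction PCR band while many of its parasites still make the protein, and their signal would be mistaken for cross-reaction. The drug selects the Cas9 plasmid, and a bulk band does not reveal how many parasites carry the replacement.

The routine donor makes this error more likely. A central cut leaves each arm 5 kb away, where 400 bp arms yield few edited parasites, and do so inconsistently. The distance is nevertheless workable. In P. knowlesi, the edited proportion drops gradually over kilobases, and 800 bp arms recover enough to leave about half of the survivors edited. This behaviour is known for one guide at a single dispensable locus, so the proportion at another gene may differ.

The control is prepared as follows.

1. Choose one guide near the middle of the gene.
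2. Make a PCR donor with the reporter between 800 bp arms matching the DNA just outside the region to be removed. This is the most important departure from routine.
3. Transfect the donor and Cas9 plasmid together, apply selection, and let the culture regrow.
4. Count the reporter-positive fraction after recovery, as unintegrated donor can contribute signal before then.
5. Isolate clones by limiting dilution. Longer arms give only a partial rescue, so even a good culture will be mixed.
6. Test each clone for integration at the junctions and for loss of the original gene. Include parental DNA to show that the PCR for the original gene works.
7. Blot and stain confirmed clones alongside parental parasites of the same stage, using equal loading and exposure.

Signal that disappears in a confirmed null supports recognition of the target, while signal that persists comes from something else. Judge the antiserum only against clones that pass both genetic tests.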